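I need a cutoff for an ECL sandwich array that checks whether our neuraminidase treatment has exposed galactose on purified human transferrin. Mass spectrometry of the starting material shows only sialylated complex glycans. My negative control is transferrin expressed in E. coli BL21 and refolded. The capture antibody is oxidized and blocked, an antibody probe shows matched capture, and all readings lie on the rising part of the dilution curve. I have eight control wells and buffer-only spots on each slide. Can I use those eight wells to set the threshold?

Your control comes from E. coli BL21, which does not glycosylate this protein, so you can use it as planned.

The expression host matters when a control still carries glycans. Yeast protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, sometimes giving more ECL or GSL-1 signal than a galactosylated form. A threshold based on it can then conceal real positives. That behavior is not seen consistently across laboratories, so check it directly if you ever switch to a yeast standard. Here the control has no glycans, and your test material has no detected high-mannose structures either.

Take the mean of the eight control wells and add three standard deviations. As with any blank, confirm that those wells sit near the buffer-only spots. Score treated transferrin as ECL-positive when it exceeds that value, and run untreated transferrin alongside to show the gain from neuraminidase. With capture matched and the starting glycans known, you can read that gain as newly exposed galactose. There is no need to make a replacement control.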